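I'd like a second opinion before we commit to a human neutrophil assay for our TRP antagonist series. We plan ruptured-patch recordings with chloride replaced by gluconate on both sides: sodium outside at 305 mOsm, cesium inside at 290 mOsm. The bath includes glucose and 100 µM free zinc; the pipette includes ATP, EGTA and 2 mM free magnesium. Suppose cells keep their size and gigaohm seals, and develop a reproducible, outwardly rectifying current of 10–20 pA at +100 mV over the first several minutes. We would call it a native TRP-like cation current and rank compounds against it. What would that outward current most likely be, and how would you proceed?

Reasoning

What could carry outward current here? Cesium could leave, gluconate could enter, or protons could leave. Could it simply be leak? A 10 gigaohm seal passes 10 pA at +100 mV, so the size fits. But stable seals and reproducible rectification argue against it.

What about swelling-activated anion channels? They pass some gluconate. They also rectify outwardly, and gluconate is the main anion in this bath. But can they open in cells that keep their size? The osmolarities would suggest not, and only limited experimental evidence from neutrophils says otherwise. Dialysis after break-in activates their LRRC8 anion channels over minutes, even in a slightly hypertonic bath. With gluconate about a sixth as permeant as chloride, a small outward current persists.

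Do the alternatives fit better? No. Internal magnesium should hold down TRPM7, and free zinc should suppress proton current. Neither removes the anion current. So much of this 10 to 20 pA is probably gluconate entering, and you could end up ranking anion channel blockers.

How would I check? Let the current develop, then exchange bath gluconate for chloride, keeping free divalents constant and correcting junction potentials. A larger outward current would reveal an open anion pathway. An unchanged one would argue against my reading and put cations back in play. Then return to gluconate and add 100 µM NPPB. A fall would support the anion reading, though it would not prove it alone, since NPPB can affect cation channels. If chloride still enlarges the current in NPPB, the block is incomplete.

Hold the ranking unless a reproducible cation current remains once the anion component is blocked.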